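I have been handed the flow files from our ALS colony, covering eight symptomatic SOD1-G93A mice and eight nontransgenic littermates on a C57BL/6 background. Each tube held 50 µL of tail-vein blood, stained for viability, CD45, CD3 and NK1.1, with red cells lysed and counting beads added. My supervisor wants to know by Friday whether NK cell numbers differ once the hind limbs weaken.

Most people would begin by counting live CD45+CD3−NK1.1+ lymphocytes. Is there any reason I shouldn't?

The strain gives me pause. In the spinal cord of symptomatic SOD1-G93A mice, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive. The microglia turn up Klrb1c, which encodes NK1.1, so the signal appears real and Fc block would not remove it. A fuller gate there proves no rise in NK cells, or even in innate lymphoid cells. The evidence is limited and labs disagree, so anyone working on cord should check by plotting the gated cells against CD45, CX3CR1 and F4/80.

But these tubes held tail-vein blood. It contains neither microglia nor cord macrophages, and the problem has not been shown in the circulation. The ordinary analysis fits, so this is my plan.

1. I will check that acquisition was steady, then remove debris, doublets and dead cells.
2. I will select CD45+ cells with lymphocyte scatter.
3. I will gate CD3−NK1.1+ events with the same boundaries for both genotypes, leaving CD3+NK1.1+ presumptive NKT cells separate.
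4. I will calculate cells per µL as (NK events ÷ bead events) × (beads added ÷ 50 µL).
5. I will also express NK cells as a percentage of CD45+ cells, but lead with the concentration, because extra neutrophils could lower the percentage without any NK loss.
6. I will plot one value per mouse and report the difference between genotypes with its confidence interval.

On Friday I will present these as circulating NK cell counts. The files I have are enough to answer the question.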